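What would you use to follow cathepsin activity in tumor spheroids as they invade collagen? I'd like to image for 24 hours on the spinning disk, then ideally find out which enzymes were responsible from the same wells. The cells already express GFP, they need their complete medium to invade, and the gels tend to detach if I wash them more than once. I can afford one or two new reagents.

I'd use a quenched, covalent Cy5 activity-based probe such as BMV109 (sold as iABP). It lights up on reacting with cathepsins B, L, S and X, so you can image beside GFP without washing, then identify the labeled enzymes on a gel. Make E-64d your second purchase.

For a first run:

- Pilot 0.25, 0.5 and 1 µM in complete medium, adding it about 2 hours before imaging and leaving it in. The probe inhibits what it labels, so choose the lowest visible dose that leaves invasion matching DMSO controls.
- Include wells given 10 to 25 µM E-64d from 2 hours before the probe, plus cell-free collagen with probe, since serum can contribute background.
- Take stacks every 20 to 30 minutes at low 640 nm power, with temperature, CO2 and humidity controlled. Expect mostly lysosomal signal, reflecting cumulative labeling.
- Afterward, rinse once, transfer the whole gel into hot, concentrated reducing sample buffer and boil. Skip collagenase, which allows further labeling and degradation during harvest.
- Run a 12.5 to 15% gel and scan for Cy5. Start with 10 to 20 pooled spheroids per lane and minimal collagen, which distorts lanes.

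Band sizes give provisional identities, which you can confirm by immunoprecipitation if you can borrow antibodies. Save the medium too, since secreted cathepsins may be there. Count only bands that E-64d suppresses, as serum albumin may bind even a quenched probe and show faintly near 66 kDa. Showing that an enzyme drives invasion takes selective inhibition or knockdown, though the E-64d wells will test the family as a whole.

If continuous exposure slows invasion or gives too much background, label parallel wells for 2 to 4 hours at successive time points. If you mainly want to see where collagen is cleaved, DQ collagen is an alternative, but it overlaps with GFP and won't identify the enzyme.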